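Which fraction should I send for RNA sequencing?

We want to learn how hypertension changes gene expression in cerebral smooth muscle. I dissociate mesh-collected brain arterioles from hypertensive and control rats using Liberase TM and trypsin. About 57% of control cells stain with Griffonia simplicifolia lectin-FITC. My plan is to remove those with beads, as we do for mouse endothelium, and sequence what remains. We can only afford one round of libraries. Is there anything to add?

You would probably be throwing away your smooth muscle. In rat brain arterioles prepared with those enzymes, the lectin binds muscle, and CD31-positive endothelium goes unstained. A population of 55–60% is about what you would expect for muscle. Your leftovers would be rich in endothelial and myeloid cells, whose responses to hypertension you would then attribute to the wrong cell type.

The evidence is narrow and reports from other labs conflict, so do step 2 before spending anything on libraries.

1. Clear away meninges and myelin, and put gently digested cortex through a 10 µm mesh. Dissociate the arterioles on top separately from the filtrate, which carries capillary pericytes and parenchymal cells.
2. Test lectin-FITC together with anti-CD31-PE in both rat groups, since a disease model may change binding. You want two distinct single-positive populations. If double staining is substantial, you cannot trust lectin alone to identify muscle.
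3. Use anti-CD11b to exclude microglia and perivascular macrophages. Put it on a separate fluorophore if you also want to count endothelium by CD31.
4. Work out your starting muscle percentage as 100 × lectin-positive, CD31-negative, CD11b-negative cells ÷ all live single cells.
5. For the actual isolation, use PE antibodies for both CD31 and CD11b and remove those cells with anti-PE magnetic beads. Then collect the lectin-positive cells with anti-FITC beads. Roughly nine in ten or more should be FITC-positive, though that alone does not prove identity.
6. Run quantitative RT-PCR on the captured cells, the PE-positive fraction and whole cortex. Look for enrichment of Acta2 and Myh11 and loss of endothelial, myeloid, glial and neuronal markers in the captured cells.

Sequence the captured fraction once it passes. Before then, record your count as "Lectin-positive cells, presumptive vascular smooth muscle (%)". If you change the lectin product or enzymes partway through, redo the co-stain.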